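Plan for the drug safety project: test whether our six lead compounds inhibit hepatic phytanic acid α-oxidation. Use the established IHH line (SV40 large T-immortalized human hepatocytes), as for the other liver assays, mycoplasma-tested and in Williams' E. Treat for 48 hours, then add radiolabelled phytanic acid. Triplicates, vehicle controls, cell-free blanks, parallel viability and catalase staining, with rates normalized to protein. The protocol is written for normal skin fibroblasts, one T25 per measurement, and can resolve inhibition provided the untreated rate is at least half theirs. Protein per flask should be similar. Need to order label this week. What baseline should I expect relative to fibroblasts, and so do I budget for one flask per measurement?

Six compounds plus vehicle in triplicate come to 21 flasks at a single concentration, with further label for blanks. Since protein per flask should be similar, whether one T25 suffices depends almost entirely on activity per milligram, and the protocol tolerates only a twofold shortfall.

Liver is a major site of α-oxidation, so I might guess that fresh hepatocytes exceed fibroblasts severalfold. IHH cells, however, are proliferating, large T-immortalized cells, and specialized hepatic activities can fall tenfold or more in such lines. For illustration, a fourfold advantage followed by a twofold loss leaves twice the fibroblast rate, whereas a tenfold loss leaves 0.4 times, below your limit. I cannot tell which better describes this pathway in IHH. My uncertainty is wider than the assay's margin, so hepatic origin does not justify assuming even parity.

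The planned controls do not settle it beforehand. Viability and mycoplasma testing address toxicity and contamination, while success in other liver assays concerns other enzymes. Catalase staining shows that peroxisomes are present, but says little about phytanoyl-CoA hydroxylase activity or flux. Cell-free blanks would expose a weak signal only once the label was spent. Because only a small fraction of substrate is normally converted, the cells are probably limiting, and adding more radioactivity would raise the blank along with the product.

Measuring the baseline takes six flasks, against 21 or more in a screen that risks being unreadable. I would order label this week for the one-flask design plus that comparison, treating the screening budget as provisional. First run three vehicle-treated IHH flasks, after 48 hours in your Williams' E conditions, beside three normal fibroblast flasks and blanks. If the blank-subtracted rate per milligram is at least half the fibroblast rate, proceed with one T25 per measurement. If it falls modestly short, pool enough cells in the same reaction volume to restore the required signal. If it is barely above the blank, move this assay to primary hepatocytes before testing any compounds.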